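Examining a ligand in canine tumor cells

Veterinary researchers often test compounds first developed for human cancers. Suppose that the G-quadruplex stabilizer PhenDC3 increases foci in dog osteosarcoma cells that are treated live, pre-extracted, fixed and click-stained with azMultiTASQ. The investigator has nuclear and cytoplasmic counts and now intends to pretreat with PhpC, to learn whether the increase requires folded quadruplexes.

Destabilization should be read as a weaker ligand response above a PhpC-only baseline. PhpC can itself multiply these foci, mainly in the cytoplasm, so pretreated cells may show no fall relative to ligand alone. Because this rests on sparse evidence, measure that baseline in each system.

Obtain compartment means for vehicle (V), ligand (L), PhpC (P) and both (PL). After confirming that L exceeds V, test whether log[(PL/P)/(L/V)] is negative across independent experiments. Also require unsaturated counts and PL − P below L − V, since an elevated baseline alone reduces fold changes.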